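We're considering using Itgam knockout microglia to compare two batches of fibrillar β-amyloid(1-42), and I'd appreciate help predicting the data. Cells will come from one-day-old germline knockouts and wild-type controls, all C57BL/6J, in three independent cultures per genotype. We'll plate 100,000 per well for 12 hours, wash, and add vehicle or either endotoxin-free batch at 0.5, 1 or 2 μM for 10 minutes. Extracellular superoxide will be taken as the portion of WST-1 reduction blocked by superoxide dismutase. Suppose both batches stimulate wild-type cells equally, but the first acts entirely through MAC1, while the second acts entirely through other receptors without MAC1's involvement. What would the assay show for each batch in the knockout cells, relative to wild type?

The first batch should produce essentially no superoxide above vehicle in knockout microglia at 0.5, 1 or 2 μM, while the second should produce about the same response as in wild type at each concentration.

Itgam encodes CD11b, which pairs with CD18 to form MAC1. Deleting it removes the only route by which the first batch activates NADPH oxidase, so the superoxide dismutase-inhibitable WST-1 signal stays at baseline. The receptors used by the second batch remain available and, on your premise, need no help from MAC1.

Could the knockout simply have a defective oxidase, making the first result look receptor-specific? That would require the deletion to impair the enzyme's expression or assembly generally. CD11b is an upstream receptor subunit, and it is not needed to build the oxidase, so there is little reason to expect that. Your comparison also checks this directly, because a general defect would reduce the responses to both batches. A preserved response to the second would show that the same cells can still make superoxide, tying the loss with the first to MAC1.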